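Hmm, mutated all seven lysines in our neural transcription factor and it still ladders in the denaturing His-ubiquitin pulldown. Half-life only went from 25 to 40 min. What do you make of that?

Most likely it is being ubiquitinated somewhere other than lysine, either at the N-terminal amine or on cysteine, serine or threonine. There is good precedent in the proneural factor Neurogenin 2, which uses all of these. The modest stabilisation suggests that the lysines contribute but are dispensable, though 25 versus 40 minutes needs replicates.

First check that the tag and linker are lysine-free. FLAG, Myc, V5 and GFP all contain lysines, whereas HA doesn't. Also make sure that you are blotting for the factor and that the ladder disappears without His-ubiquitin.

The quickest discriminating experiment is to split one pulldown eluate three ways: non-reducing buffer without heating, 100 mM DTT, and 0.1 M NaOH for 30 minutes at 37 °C, neutralised before loading. Prepare it near pH 7 with NEM and no mercaptoethanol, and check that alkali hasn't simply degraded the protein.

- A ladder that survives both treatments points to the N-terminus, my first guess if your samples were already boiled with reductant. Test it by changing the first residues to favour N-terminal acetylation, or by looking for N-terminal GlyGly by mass spectrometry.
- Loss with alkali alone points to serine or threonine esters. Mutate these in clusters, bearing in mind that you may also remove phosphorylation sites.
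- Loss with DTT indicates cysteine thioesters, which you can test with alanine substitutions. These wouldn't explain a ladder on a fully reduced gel, but could still drive turnover.

Partial losses are quite likely, since several acceptors can be used together.

Alongside that, repeat the chase with 10 µM MG132 or 1 µM of the E1 inhibitor TAK-243. If both stabilise the mutant, its turnover still needs ubiquitin. If only MG132 does, suspect ubiquitin-independent degradation, which is plausible for a disordered factor. Check reporter activity too, since seven substitutions could impair folding or DNA binding.

If your real goal is a stable protein, mapping the degron or removing the ligase will probably get you further than eliminating acceptors.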